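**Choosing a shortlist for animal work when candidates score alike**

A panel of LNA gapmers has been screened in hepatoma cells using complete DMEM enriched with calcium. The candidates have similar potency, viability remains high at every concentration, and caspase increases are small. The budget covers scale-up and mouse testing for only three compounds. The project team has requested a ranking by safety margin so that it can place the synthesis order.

**Likely cause.** The margins may be inflated. Ordinary DMEM supplies glucose, and glycolysis keeps hepatoma cells alive through mitochondrial damage. Efficient uptake does not overcome this, so ranking now could send a hepatotoxic compound into animals.

**Remedy.** Hold the order and repeat the screen with galactose as the sugar.

1. Supplement glucose-free DMEM with 10 mM galactose, 10% FBS and an additional 9 mM CaCl₂. Low-glucose DMEM is not a substitute. Run matched glucose wells too.
2. Titrate candidates and known toxic and tolerated oligos to about 2–3 µM.
3. Measure viability and caspase activity over two to five days, and distrust early negatives.
4. Express background-corrected signals relative to oligo-free cells in the identical medium.
5. Require healthy untreated galactose cultures and clearly separated controls, and use those controls to set cutoffs.

**Decision.** Demote candidates that cause dose-related death or caspase activation in galactose, then shortlist potent ones from the remainder. Validation for gapmers is limited, so benchmark the ranking against oligos already tested in animals. A clean result cannot exclude immune-mediated or mouse-specific toxicity.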